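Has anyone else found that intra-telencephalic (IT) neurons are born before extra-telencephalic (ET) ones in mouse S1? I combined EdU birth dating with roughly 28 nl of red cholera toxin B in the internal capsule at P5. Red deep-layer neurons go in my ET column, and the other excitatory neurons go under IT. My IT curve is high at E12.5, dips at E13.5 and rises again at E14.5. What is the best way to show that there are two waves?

Fill the corpus callosum with tracer at P5 in new pups, and count only the cells it labels as IT. Your first wave will probably disappear. An injection like yours reaches mostly E13.5 neurons and hardly any from E12.5, so the oldest cells entered your IT column by default and flipped the order. They don't label from the callosum either.

Aim for the tract itself, since cortical injections reach only some axons, and don't delay, because pruning removes roughly two thirds of layer 6 callosal labeling. Try 0.5 mm lateral, at 1.0 and 1.4 mm posterior to bregma. At each site, deliver about 460 nl of 0.5% cholera toxin B across depths of 1.05–1.35 mm, at up to 9 nl per second.

Collect at P10 and use the uninjected side, discarding brains with patchy upper-layer labeling. Then replot the traced share of EdU-positive excitatory neurons by layer and date.

Keep the early unlabeled cells in their own column. They might be TLE4-positive layer 6 neurons, but stain before claiming that.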